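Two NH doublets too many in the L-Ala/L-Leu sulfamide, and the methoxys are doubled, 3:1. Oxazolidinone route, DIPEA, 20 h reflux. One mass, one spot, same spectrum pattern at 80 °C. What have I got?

You most likely have a 3:1 mixture of diastereomers, the L,L sulfamide plus an epimer formed during 20 hours of reflux with DIPEA, probably by reversible deprotonation at the α-carbons. Each gives two NH doublets and two methoxy singlets, they share a mass, and they can easily run as one spot. Rotamers should have broadened or merged by 80 °C, and the symmetrical Ala/Ala and Leu/Leu products would have different masses.

The quickest check is a slow LC-MS gradient, about 20 to 30 minutes, looking for two peaks of the same mass at roughly 3:1. For proof, make a little of the D-Ala/L-Leu compound under mild conditions and spike it into your NMR sample, where the minor signals should grow. This works whichever centre has inverted, since the two possible epimers are enantiomers.

For the next attempt:

- I'd switch to the sulfamoyl chloride, so heat and base never meet. Heat one amino ester hydrochloride, about 2 M in acetonitrile, with 3.3 equivalents of sulfuryl chloride and no base for 24 hours between 60 °C and reflux, trapping the acidic gases. Evaporate, stir with ether, filter and concentrate. Combine the crude chloride with 1.1 equivalents of the other hydrochloride in dry dichloromethane at 0 °C, add about 2.1 equivalents of triethylamine last, and stir for 30 minutes at room temperature. Check the ratio before and after chromatography.
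- If you keep the oxazolidinone, use freshly freed amino ester with minimal added base, try 50 to 60 °C, and take NMR aliquots every couple of hours. Stop when the minor methoxys start to appear, even if conversion is incomplete.
- If the ratio is still 3:1 under mild conditions, check both amino esters with Marfey's reagent, since a partly racemic starting material gives the same picture. Check the oxazolidinone intermediate by chiral HPLC as well, because its NMR won't reveal racemisation.

You may be able to rescue this batch by recrystallisation from ethyl acetate and heptane, if it's solid, or by preparative HPLC. Judge fractions by the methoxy signals, as TLC won't help. If both centres have been epimerising, the major diastereomer will also contain some D,D, so check its ee before using it. Unless the material is precious, remaking it will probably be quicker.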